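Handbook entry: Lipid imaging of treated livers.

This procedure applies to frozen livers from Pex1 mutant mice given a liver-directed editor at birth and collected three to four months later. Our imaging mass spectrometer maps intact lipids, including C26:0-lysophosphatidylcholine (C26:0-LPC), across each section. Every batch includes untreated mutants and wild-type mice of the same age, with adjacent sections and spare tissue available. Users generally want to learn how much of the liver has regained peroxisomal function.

1. Write down which pool each measurement represents and where it comes from. The C26:0-LPC image shows one minor lipid, governed by phospholipid synthesis, remodeling, removal and possibly delivery from other organs. A hydrolyzed extract reports free and esterified C26:0 together. The two can behave differently in the same piece of liver.

2. Record your expectations before viewing the images. Expect the treated C26:0-LPC signal to average about the same as the untreated signal, even when total hepatic C26:0 is nearly normal. Scoring bright areas as uncorrected tissue could therefore make a successful treatment look like a failure.

3. Send spare tissue from every imaged liver for total fatty acid and bile acid analysis. Total C26:0, diet-derived phytanic and pristanic acids, and liver-made C27 bile acid intermediates should return to about wild-type levels, so use these to judge function. Mature bile acids may not distinguish the genotypes.

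4. Stain adjacent sections for the peroxisomal membrane protein ABCD3, examine histology and measure editing. These checks show the extent of correction without relying on LPC.

5. Calculate rescue as (untreated − treated) / (untreated − wild type) for each marker that separates the controls. Zero means no response, and one means normalization. Obtain confidence intervals by resampling animals, because pixels are not independent replicates. Compare doses and ages where available, since a slow response can resemble an absent one.

6. Interpret the image last. If editing is substantial and the other readouts recover, report liver correction with persistent C26:0-LPC. If they remain abnormal too, investigate inadequate correction.

7. Confirm the image by LC-MS/MS of an extract. The expectation of persistence comes from bulk measurements in one mouse model through 16 weeks, so it predicts no particular spatial pattern. Its cause, eventual duration and consequences remain unknown.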